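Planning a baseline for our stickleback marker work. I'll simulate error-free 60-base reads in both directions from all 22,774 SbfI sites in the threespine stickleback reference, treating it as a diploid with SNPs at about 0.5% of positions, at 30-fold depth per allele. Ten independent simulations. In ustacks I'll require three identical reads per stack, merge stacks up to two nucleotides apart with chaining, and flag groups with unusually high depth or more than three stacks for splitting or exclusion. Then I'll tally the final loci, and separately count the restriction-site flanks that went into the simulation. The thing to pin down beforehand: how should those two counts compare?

Each site supplies two flanks, so the input is 45,548. With error-free reads at 30-fold depth per allele, essentially none will miss the three-read threshold.

The count can rise when alleles differ at three or more positions and fail to merge. At about 0.3 SNPs per read, this affects roughly 0.3 to 0.4% of flanks, adding around 150 loci.

The count falls when flanks from different places are identical or within two differences, as happens in transposons and recent duplications. Chaining draws in more distant copies as well. Flagging cannot restore them, because identical copies cannot be split and exclusion removes the whole group. Only about 0.4% of flanks need to be lost this way to outweigh allele splitting, and a real fish genome is likely to exceed that comfortably.

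The final tally should therefore fall below 45,548, probably by several percent, or very roughly to 41,000 to 44,500 loci. The shortfall will recur in all ten simulations because they share the same repeats. Labelling reads by their source flank will allow correct, merged, split and excluded loci to be counted separately, with uniquely distinguishable flanks serving as the realistic baseline.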